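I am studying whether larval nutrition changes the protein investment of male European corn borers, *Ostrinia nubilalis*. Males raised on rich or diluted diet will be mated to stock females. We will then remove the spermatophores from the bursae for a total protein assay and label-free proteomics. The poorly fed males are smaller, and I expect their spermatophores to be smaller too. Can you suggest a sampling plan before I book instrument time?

Settle where the spermatophores will form first. Those from the bursa may carry female protein despite washing, and it could make up a larger share of a small specimen, mimicking a diet effect on composition.

In *Spodoptera exigua*, you can largely avoid this, because a male separated five minutes into mating still produces a complete spermatophore. I cannot promise that corn borers will, so try a few males from each diet.

Watch virgin pairs during the dark hours, give them five minutes together once coupled, and carefully draw the female off. Leave him in a clean tub until growth ends, then check the shape and filling against a newly deposited natural spermatophore. Record failures by diet, as unequal success would bias your comparison.

If both groups finish reliably, collect intact specimens this way. Male enzymes can cleave proteins with no female present, so snap-freeze equally quickly in both groups, add protease inhibitors at extraction and include semi-tryptic peptides. Run natural spermatophores and virgin male and female tracts too, since purity and equivalence are unproven.

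Otherwise, dissect as soon as mating ends and report that the totals may include female material.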